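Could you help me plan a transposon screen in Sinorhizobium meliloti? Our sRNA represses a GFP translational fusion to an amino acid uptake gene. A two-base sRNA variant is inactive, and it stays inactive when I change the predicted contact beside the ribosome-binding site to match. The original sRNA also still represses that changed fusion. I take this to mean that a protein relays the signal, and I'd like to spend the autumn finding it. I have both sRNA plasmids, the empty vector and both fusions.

Hold off on the screen, because that protein may not exist. The bases you mutated could pair at two places on the uptake mRNA. Your variant would still be mismatched at the untouched place, while the original sRNA could still bind there. That would explain both observations, so your result is inconclusive.

Put your main effort into finding that other place. Use about 10–15 nucleotides of the original sRNA, centred on the mutation, to search the complete leader and the start of the coding sequence. Allow wobbles, block out the known prediction, rerun the program and read the sequence yourself. Don't discard a match for being short or distant from the ribosome-binding site.

Next, draw each pairing and mark the bases opposite your two changes. Design replacements that fit the variant without disturbing the Shine-Dalgarno core, start codon or nearby folding. With one extra site, you need just two new fusions: one changed there alone, and one carrying all four changes.

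Run all four fusions with each of your three plasmids. Divide each fusion's empty-vector fluorescence by its fluorescence with sRNA. A shared baseline would mislead you, since the edits themselves can affect expression.

If only the four-change fusion is well repressed by the variant and freed from the original, both sites contribute and you need no relay to explain your data. If both single-site fusions respond to both sRNAs, suspect redundancy. Confirm any switch by gel shift, offering each sRNA to the four-change RNA. Rescue would hint at two sRNAs bound together, but only stoichiometry could prove that.

I can't give you odds, because there is very little precedent for needing both repairs. If you find no extra site, or the combined fusion also fails, examine misfolding and a mistaken prediction alongside indirect control. The screen becomes reasonable at that point.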